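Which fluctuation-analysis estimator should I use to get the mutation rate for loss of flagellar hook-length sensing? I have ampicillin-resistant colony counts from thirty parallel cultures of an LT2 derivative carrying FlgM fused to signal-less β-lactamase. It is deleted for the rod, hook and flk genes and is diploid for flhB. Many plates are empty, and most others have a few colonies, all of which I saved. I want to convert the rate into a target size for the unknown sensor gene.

Classify the colonies first, because raw counts combine different mechanisms. In an flhB diploid, perhaps half can be secY (prl) mutants, which leak the normal fusion through Sec. That share is uncertain, so delete fliP and count only isolates that lose resistance. Then calculate rate = −ln(P0)/N, where P0 is the fraction of fully plated cultures without such mutants and N is cells per culture. Before inferring a sensor gene, sequence fliQ, fliP and fliR. Partial pore defects allow FliK-driven switching without any rod or hook, so your target may be a few pore residues.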